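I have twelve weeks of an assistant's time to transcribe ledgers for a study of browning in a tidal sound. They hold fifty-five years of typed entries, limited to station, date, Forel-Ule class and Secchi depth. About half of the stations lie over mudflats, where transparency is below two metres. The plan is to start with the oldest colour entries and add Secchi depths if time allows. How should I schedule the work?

Misread handwriting is the obvious hazard, but these pages are typed. I'm more uneasy about investing first in years whose measuring range nobody wrote down. A record that was once unable to register high values will climb as soon as it can, if such values were there all along.

Our mudflat stations could thus read too green early on. We might spend twelve weeks assembling spurious browning, while omitting the column that could expose it.

Forel's set covers only 1-11, with Ule's supplying 12-21, and old programmes may have lacked the second without mentioning it. So colour and Secchi depth get entered together, newest years first. Recent full-scale years will show how often water of about 2 m transparency or less reaches class 12, and I'll test each earlier year against that share. Any period with next to no high classes, where there should be many, is probably capped and leaves the colour analysis entirely. If the remainder is too short, the final weeks go to a Secchi trend.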